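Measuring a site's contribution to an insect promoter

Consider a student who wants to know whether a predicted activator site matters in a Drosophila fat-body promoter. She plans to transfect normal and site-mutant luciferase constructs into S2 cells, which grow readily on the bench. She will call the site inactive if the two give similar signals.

The only cells in this design were chosen for convenience. In human cells, mutating an activating C/EBPβ site of HPV18 or HPV33 lowers reporter activity some fourfold in HeLa but scarcely at all in C33A. That contrast varies between laboratories, and a fly promoter calls for its own check. The student should run both constructs about three times in S2 alongside a second line, preferably one sensitive to mutation of a known site for her activator, comparing mutant with normal within each. If only the second line shows a drop, she should measure there and report a cell-dependent site.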